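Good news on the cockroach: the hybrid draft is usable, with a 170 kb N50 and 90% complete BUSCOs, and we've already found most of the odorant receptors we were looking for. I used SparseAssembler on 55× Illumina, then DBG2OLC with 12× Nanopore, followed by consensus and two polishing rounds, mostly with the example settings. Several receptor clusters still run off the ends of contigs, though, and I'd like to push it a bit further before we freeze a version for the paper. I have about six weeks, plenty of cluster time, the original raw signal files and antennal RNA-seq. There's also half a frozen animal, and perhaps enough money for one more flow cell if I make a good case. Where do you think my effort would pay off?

I'd start by re-basecalling the raw signal with Dorado's super-accuracy model (R9.4.1 data need an older release). Better reads help separate similar tandem receptors. Rerun DBG2OLC, varying AdaptiveTh, KmerCovTh and MinOverlap, and try Flye alongside it. Repeat contigs link unrelated reads, so also plot SparseAssembler contig depth against length and try keeping only those over 300 bp in the single-copy or heterozygous half-depth bands (rerun with LD 0). Gains vary, so keep an unfiltered control.

Meanwhile, extract high molecular weight DNA from the frozen leg or thoracic muscle, avoiding gut and fat body. If it's mostly above 30 kb, remove short fragments and run a PromethION flow cell by week two. Your case is that 12× rarely spans long arrays, whereas 25 to 30× should close many. If it's degraded, reassemble the clusters locally from existing reads.

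Judge versions by complete clusters with reads supporting the joins. Freeze by week four, then curate receptors using the antennal RNA-seq, reporting counts for unfinished clusters as minimums.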